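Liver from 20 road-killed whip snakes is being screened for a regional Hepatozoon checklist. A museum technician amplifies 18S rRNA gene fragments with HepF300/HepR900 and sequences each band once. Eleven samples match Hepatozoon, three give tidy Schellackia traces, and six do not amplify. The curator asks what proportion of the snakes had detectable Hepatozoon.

These primers favor Schellackia over Hepatozoon when both are present, so a tidy trace can conceal a double infection.

Question 1: What do the three Schellackia reads say about Hepatozoon?
Answer: They leave its status unknown.

Question 2: What would settle it?
Answer: Retest with hemogregarine-specific PCR or melt-curve qPCR. Gamonts on a smear also count, but a negative smear settles nothing.

Question 3: What can the curator report meanwhile?
Answer: Detected prevalence lies between 11/20 and 14/20, counting the unresolved snakes first as negative and then as positive.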